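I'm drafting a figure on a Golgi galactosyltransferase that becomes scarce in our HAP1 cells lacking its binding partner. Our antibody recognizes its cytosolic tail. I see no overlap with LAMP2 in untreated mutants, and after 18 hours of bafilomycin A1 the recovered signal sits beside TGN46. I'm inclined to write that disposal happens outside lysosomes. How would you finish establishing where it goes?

Blot isolated lysosomes before writing that. Digestion can destroy your epitope, and lengthy bafilomycin treatment seems to strand proteins in the Golgi, so neither image excludes lysosomal disposal.

Prepare clean lysosomes from parental and mutant cultures that never received bafilomycin. For each genotype, compare no treatment with 24 hours of leupeptin, pepstatin A and E64d, since ongoing proteolysis can hide arrivals. Measure intact enzyme and low-molecular-weight fragments relative to LAMP2. Enrichment in mutant lysosomes supports delivery, even if it appears only with inhibitors. An empty lane cannot disprove delivery.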